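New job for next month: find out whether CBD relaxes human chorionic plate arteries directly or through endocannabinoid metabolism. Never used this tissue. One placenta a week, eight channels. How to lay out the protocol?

I'd run four conditions in duplicate: vehicle time control, CBD alone, CBD with URB597 (1 µM, for FAAH), and CBD with JZL184 (300 nM, for MAGL). Rotate channels and plan on six to eight placentas, each counting as one n, so allow two months.

Mount fresh arteries, distinguishable because they cross over veins, in Krebs at 37°C with 5% oxygen and 5% CO2. Normalize and check with KCl. Preincubate for 40 minutes, match submaximal U46619 tone, then add CBD from 10 nM to 30 µM, allowing slow responses. Acetylcholine is unreliable here. Use your first placenta to practice and test each inhibitor alone against vehicle, lowering its concentration if tone falls. Above 300 nM, JZL184 may itself relax rat mesenteric arteries, mimicking potentiation, though yours may differ.

Unchanged relaxation argues against those enzymes being involved, provided inhibition is confirmed by a hydrolysis assay. If it shifts, follow up with indomethacin (10 µM) and AM251 (1 µM) to separate prostanoid products from CB1 activation.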